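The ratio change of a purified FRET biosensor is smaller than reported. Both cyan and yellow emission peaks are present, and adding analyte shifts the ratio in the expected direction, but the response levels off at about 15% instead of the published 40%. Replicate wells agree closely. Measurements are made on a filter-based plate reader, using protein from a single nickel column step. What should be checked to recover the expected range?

Check the optics first, since filter bleed-through and background commonly compress a ratio measured on a plate reader. Scan the same sample with and without saturating analyte in a spectrofluorometer, exciting near 430 nm and collecting from 450 to 600 nm. Subtract buffer and calculate the change exactly as the paper did. If 40% returns, the protein is fine. Use narrow filters near 480 and 535 nm, subtract blanks from each channel, and keep the gains fixed and below saturation.

If the scan also gives 15%, suspect cleaved or truncated sensor, which a single nickel step retains and which adds unresponsive fluorescence. Run an unboiled SDS gel, image its fluorescence, and remove any fragments by size exclusion. Also compare absorbance near 435 and 515 nm, allowing for the extinction coefficients. A shortage of yellow suggests incomplete maturation, which expression at 18 to 20 °C and a further night at 4 °C often improve.

Next, consider analyte carried through purification or present in the buffer, which shifts the baseline toward saturation. Dialyze extensively, or use a chelator for a metal sensor, and see whether the starting ratio moves. Match the published pH, salt and temperature too, since many YFPs are sensitive to acid and chloride.

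If the range remains low, sequence the plasmid and confirm that the 40% refers to purified protein of this exact variant.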